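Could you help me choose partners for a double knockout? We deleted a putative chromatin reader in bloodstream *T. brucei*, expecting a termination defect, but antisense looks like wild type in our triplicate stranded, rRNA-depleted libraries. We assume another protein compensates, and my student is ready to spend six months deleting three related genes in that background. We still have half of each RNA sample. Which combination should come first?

Make stranded poly(A)-selected libraries from the leftover mutant and wild-type RNA before building any strains. Your case for compensation assumes that the single knockout has no phenotype, yet even cells without base J look almost normal after rRNA depletion. That preparation detects the broad increase from H4v loss, but its 10–100-fold higher antisense background probably conceals local peaks. More reads would not make them taller.

1. Use all three replicates, adding J-null RNA as a positive control if you can obtain it.
2. Compute strand-specific reads per million mapped in 5 kb windows spaced 1 kb apart.
3. Take mutant-to-wild-type ratios separately for the old and new libraries, and make sure the sense signal is steady.
4. Inspect both the termination sites and the full length of each unit.

If poly(A) antisense rises, the single knockout already has an effect. Your student should then measure nascent RNA to distinguish readthrough from changed processing or stability. If both preparations stay flat and the control responds, redundancy becomes worth testing, starting with the closest relative expressed in bloodstream cells.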